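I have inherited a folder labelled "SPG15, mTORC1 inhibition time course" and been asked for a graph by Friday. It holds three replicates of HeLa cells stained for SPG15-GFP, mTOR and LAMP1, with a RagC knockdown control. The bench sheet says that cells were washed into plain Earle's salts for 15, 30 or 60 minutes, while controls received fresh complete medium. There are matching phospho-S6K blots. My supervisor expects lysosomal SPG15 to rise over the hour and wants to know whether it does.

Images like these arise because the Rag GTPases change nucleotide state with nutrient supply, altering which proteins gather on lysosomes. Recruited SPG15 appears as spots on LAMP1 compartments, and the remainder gives a cytosolic haze.

The word "inhibition" makes me check how the kinase was turned off. Torin1 and rapamycin trap mTORC1 on lysosomes and, within an hour, reduce SPG15 there to less than the fed level, possibly through competition. Had either been used, I would reverse my supervisor's prediction. But these cells received only Earle's salts. That is starvation, which releases mTORC1, and no drug is present to hold it in place. The expected rise is the right prediction, and the ordinary analysis will do.

1. I will confirm that starvation worked by checking that phospho-S6K falls and mTOR disperses in the images I already have.
2. I will outline cells with the condition labels hidden, excluding only those that are damaged or cut off by the frame.
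3. I will choose one spot threshold, using the RagC knockdown to judge background, and keep it for every time point.
4. I will count SPG15 puncta on LAMP1 compartments in each cell. Cells without any count as zero. Overall brightness would not tell me where the protein is.
5. For each replicate, I will divide the mean count at each time by the mean count in complete medium.
6. I will plot those ratios against time, showing all three replicates and their average. The replicate is my unit for any statistics.

If the ratios climb consistently above one, I will report that starvation increases lysosomal SPG15. The legend will name the buffer and the times so that readers know exactly what was done. I need no additional treatments to answer this question, so I can start outlining cells today.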